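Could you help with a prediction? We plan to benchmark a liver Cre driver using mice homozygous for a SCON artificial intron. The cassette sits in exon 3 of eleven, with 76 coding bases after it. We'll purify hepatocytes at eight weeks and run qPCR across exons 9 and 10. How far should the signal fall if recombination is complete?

You would be reading the message a long way from where you altered its splicing. An inserted splice donor can take a later acceptor than the intended one, and a distant assay counts the resulting transcript as though it were whole.

Here Cre removes SCON's branch point but leaves its donor, which could join exon 4 directly. Any such RNA that escapes decay still contains exons 9 and 10. Your signal could therefore level off above zero, at a height I can't predict, making an excellent driver look mediocre.

This splice drops the cassette and the last 76 bases of exon 3. At an affected locus, it takes some transcripts before Cre and essentially all afterwards. Labs report mixed outcomes, so check your allele. Add qPCR across the junction of those 76 bases with exon 4, and compare both assays in wild-type, Cre-negative and recombined cells. A lower percentage of wild type at the new junction supports skipping. Since losing 76 bases shifts the frame, leftover distant signal is compatible with a null. Judge the driver by the fraction of recombined alleles in hepatocyte DNA, since any transcripts that retain the cassette's remnant still carry the exon 3–4 junction.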